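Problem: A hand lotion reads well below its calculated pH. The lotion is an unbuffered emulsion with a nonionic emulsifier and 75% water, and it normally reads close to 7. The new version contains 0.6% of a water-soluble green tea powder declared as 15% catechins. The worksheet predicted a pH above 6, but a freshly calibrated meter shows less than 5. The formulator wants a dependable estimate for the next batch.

The declared content of only 15% catechins points to a formulated blend. Catechins are very weak acids, but they store best around pH 4 or lower, so the remaining 85% may include an acidulant. A worksheet based on catechins alone can then overshoot by two units or more.

Request the full composition and solution pH from the supplier. Divide the dose by the water fraction, here 0.6%/0.75, to get about 8 g/L. Make that solution in production water and measure it beside the water alone. Base the next estimate on this reading, and confirm it in lotion made with and without the powder.

If the water supply varies, prepare 8 g/L in distilled water. If it starts below pH 4.5, titrate it up to 4.5 with standard base. When the base required exceeds the supply's alkalinity, both in milliequivalents per litre, expect a pH below 4.5. Otherwise, expect a higher one.

Evidence for this behaviour comes from one extract in margarine, with added acid only inferred, so test each brand separately.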